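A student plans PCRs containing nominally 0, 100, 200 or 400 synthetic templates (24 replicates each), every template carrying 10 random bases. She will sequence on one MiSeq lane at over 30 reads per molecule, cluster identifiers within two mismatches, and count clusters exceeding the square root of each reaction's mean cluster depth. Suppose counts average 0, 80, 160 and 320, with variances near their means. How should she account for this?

She should conclude that the assay counts molecules in proportion to input, with about 80% of the nominal number being present and amplifiable. The scatter is what random sampling of a dilute solution should produce.

The means follow a line through zero with a slope of 0.8. Empty blanks argue against contamination, and a constant fractional shortfall points to something that affects every molecule with the same probability. An overestimated stock concentration, a dilution error, adsorption to plastic, or defective synthetic strands could each do this.

Pipetting a dilute solution delivers a Poisson-distributed number of molecules, so the variance should equal the mean. The expected standard deviations are about 9, 13 and 18 molecules, and her results suggest that the assay adds little noise beyond these. Randomly losing 20% of the molecules also leaves a Poisson distribution, so the variances cannot distinguish a weak stock from imperfect detection.

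Merging of unrelated identifiers is too small an effect to explain the gap. Each 10-base tag has 436 sequences within two mismatches, including itself, out of about a million. That would remove roughly 2% of molecules at the lowest input and 7% at the highest. Such slight curvature is hard to resolve with 24 replicates, and it cannot produce a 20% deficit at every level.

Sequencing depth is also adequate. At 30 reads per molecule, the threshold is about 5.5 reads, which should retain nearly all normally amplified molecules while excluding rare error clusters.

She should therefore report a linear response with approximately Poisson-limited precision, and calibrate this stock at about 0.8 countable templates per nominal template. If she needs absolute detection efficiency, she can measure the amplifiable stock concentration independently by digital PCR.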